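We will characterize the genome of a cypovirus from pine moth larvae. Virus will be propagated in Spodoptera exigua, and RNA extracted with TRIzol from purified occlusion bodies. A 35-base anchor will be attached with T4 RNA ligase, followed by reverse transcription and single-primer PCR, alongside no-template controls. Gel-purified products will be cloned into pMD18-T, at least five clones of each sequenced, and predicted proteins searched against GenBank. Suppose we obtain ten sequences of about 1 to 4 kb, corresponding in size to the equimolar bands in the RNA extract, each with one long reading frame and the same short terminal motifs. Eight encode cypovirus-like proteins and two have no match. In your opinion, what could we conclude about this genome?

The two unmatched sequences deserve the closest look, because your reagents are not selective for virus. TRIzol recovers any RNA trapped in occlusion bodies, T4 RNA ligase can anchor any accessible 3′ hydroxyl, and PCR can generate truncated or chimeric products. No-template controls would not exclude stray RNA from the sample.

However, an impostor would have to match a band present before amplification, occur at the same molarity as the viral segments, contain a long reading frame and carry the same terminal motifs. Host fragments or PCR artefacts are very unlikely to do all of that. The anchor adds identical ends to every product, so the motifs must lie inside the trimmed sequence, as I take yours to do. A resident Spodoptera cypovirus could also contribute RNA, but a mixture would usually give extra bands, unequal abundances or different termini.

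I would conclude that you have the apparently complete, ten-segment genome of a cypovirus, with one major predicted protein per segment. The two unmatched sequences are best read as genuine segments encoding divergent or novel proteins, which is unsurprising in this genus. Their functions remain unknown, and claiming a new species would require comparing the termini, electropherotype and polymerase or polyhedrin sequences with established types.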